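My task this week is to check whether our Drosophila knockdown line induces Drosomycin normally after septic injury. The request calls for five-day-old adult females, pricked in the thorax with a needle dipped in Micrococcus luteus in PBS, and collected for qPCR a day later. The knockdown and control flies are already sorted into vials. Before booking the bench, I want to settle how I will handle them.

Is there any reason to depart from ordinary pricking? There would be with early third instar larvae. Their soft, pressurized bodies regularly push out gut and fat body when pierced in PBS, which is why they are wounded under mineral oil and chilled in it. My animals are adults, though, and the needle enters a rigid thorax filled largely with muscle. That body wall will not squeeze organs through a small hole, so I will follow the request as written.

I will anesthetize small batches on the carbon dioxide pad, dip the needle before each fly, and make one shallow prick in the side of the thorax. The flies will recover in fresh vials laid on their sides so that they do not stick to the food. Each genotype also needs an unpricked group and one pricked with a separate sterile needle, since injury itself activates immune genes. I will match anesthesia time and temperature across groups, freeze the living flies at 24 hours, and normalize Drosomycin to our usual reference transcript.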